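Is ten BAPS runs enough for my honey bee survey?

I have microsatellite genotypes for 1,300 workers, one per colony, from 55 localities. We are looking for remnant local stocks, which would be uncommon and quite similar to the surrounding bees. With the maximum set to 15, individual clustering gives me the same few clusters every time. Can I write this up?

Not yet. That maximum also restricts how finely BAPS splits your bees initially, so every run can miss the same small stocks.

Cluster the 55 localities as groups, using identical bees, loci and model, and note the best log marginal likelihood. That partition is also available to the individual search, so a lower individual score proves the search fell short.

Rerun individuals with maxima of 100, 300, 500 and upward until the score matches or beats it and stops rising. If supported, also start from the locality partition. Report the highest-scoring result.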